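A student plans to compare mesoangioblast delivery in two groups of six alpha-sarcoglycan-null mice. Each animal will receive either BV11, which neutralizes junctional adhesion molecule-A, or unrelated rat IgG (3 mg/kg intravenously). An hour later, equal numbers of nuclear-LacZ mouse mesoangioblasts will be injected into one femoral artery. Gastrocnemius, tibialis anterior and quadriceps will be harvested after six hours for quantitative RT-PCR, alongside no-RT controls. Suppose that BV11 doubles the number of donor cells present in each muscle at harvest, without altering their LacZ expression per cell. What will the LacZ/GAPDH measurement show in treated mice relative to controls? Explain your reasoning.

I start with what the assay responds to. LacZ transcripts come only from donor cells, whereas GAPDH transcripts come overwhelmingly from host muscle. With expression per cell unchanged, the ratio should track donor cell number per amount of muscle RNA. Without donor cells there should be no specific LacZ product, since the mouse's own beta-galactosidase has a different sequence.

Could something else supply that signal? LacZ has no introns, so donor genomic DNA could amplify too. The no-RT controls will reveal this, and a gap of five cycles or more would put its contribution at roughly 3% or less. Donor DNA would also double with cell number, so it would not erase the difference.

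Could the denominator move? Blocking a junctional protein might make vessels leaky and cause oedema. However, fluid adds weight and essentially no RNA, so it would scarcely affect a ratio of two transcripts. To hide the effect, GAPDH would have to roughly double its contribution within hours. Neither leakage nor a modest change in infiltrating leukocytes is likely to do that in such GAPDH-rich tissue, and the donor cells themselves are too few to matter.

I also notice that homogenized muscle includes donor cells lodged inside vessels as well as those that have crossed the wall. That limits what I could say about mechanism, but it doesn't change the prediction, because the total number present is what has doubled.

I therefore expect LacZ/GAPDH to be about twice as high in BV11-treated mice as in IgG controls in each of the gastrocnemius, tibialis anterior and quadriceps. With efficient amplification, LacZ will cross threshold about one cycle earlier while GAPDH stays essentially unchanged, giving a ΔΔCt near −1. The absolute ratios may differ between muscles, but each should show about twice as many donor cells present at six hours.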